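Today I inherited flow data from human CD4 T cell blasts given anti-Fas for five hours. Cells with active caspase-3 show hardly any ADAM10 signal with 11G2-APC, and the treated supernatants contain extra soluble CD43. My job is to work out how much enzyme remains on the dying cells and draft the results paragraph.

This pattern can develop without ADAM10 leaving the surface: phosphatidylserine exposed during apoptosis probably holds the 11G2 binding site against the membrane while shedding continues. That explanation is unproven, but I cannot get abundance from this clone alone.

I will repeat the staining alongside an antibody to a separate extracellular site, verified using biotinylation and knockouts. For each, I need the background-subtracted apoptotic-to-live ratio among intact cells. A disproportionate 11G2 drop would favor concealment, and comparable drops would favor loss. For now, my paragraph will describe epitope accessibility and leave abundance unresolved.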